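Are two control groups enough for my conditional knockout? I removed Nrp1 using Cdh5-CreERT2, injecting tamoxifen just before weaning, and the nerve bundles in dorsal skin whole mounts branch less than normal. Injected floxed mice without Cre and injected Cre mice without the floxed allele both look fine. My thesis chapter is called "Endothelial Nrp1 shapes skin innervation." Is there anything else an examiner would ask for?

Repeat the deletion with a driver that separates endothelium from perineurium. These nerve sheath cells also make VE-cadherin, so your Cre hits them, and removing a receptor from them can affect branching. Neither control addresses that. Krt19-CreERT reaches sheaths and hair follicles while sparing skin vessels. It labels sparsely, so compare only reporter-positive nerves across genotypes, and don't treat a negative as proof of a vascular cause. Your title needs an endothelial driver that demonstrably misses perineurium. Whether Nrp1 acts in the sheath needs testing, so say "Nrp1 in Cdh5-expressing cells" for now.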